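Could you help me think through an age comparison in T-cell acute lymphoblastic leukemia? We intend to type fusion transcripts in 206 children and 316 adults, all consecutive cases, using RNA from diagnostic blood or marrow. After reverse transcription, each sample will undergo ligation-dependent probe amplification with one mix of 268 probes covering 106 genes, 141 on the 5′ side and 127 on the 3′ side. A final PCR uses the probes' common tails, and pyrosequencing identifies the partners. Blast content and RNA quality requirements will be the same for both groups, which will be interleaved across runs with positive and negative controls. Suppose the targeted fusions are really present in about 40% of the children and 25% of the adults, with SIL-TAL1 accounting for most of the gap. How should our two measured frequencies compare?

Each measured frequency is the true frequency multiplied by the assay's sensitivity, plus any false calls. The question is whether a 268-probe mixture changes either term enough to disturb a 15-point gap.

Spurious products deserve consideration because 141 by 127 probes allow nearly 18,000 pairings. However, efficient ligation requires two probes to anneal immediately next to each other on the same cDNA, and only joined probes carry both tails for exponential amplification. The PCR uses one primer pair, so it avoids the primer competition of a conventional large multiplex. Pyrosequencing then checks the identity of both partners. False calls should be rare, and even a few percent in both groups would barely narrow the gap.

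Missed fusions would matter most if they involved SIL-TAL1, since it supplies most of the difference. That deletion usually produces a recurrent exon junction despite variation in the genomic breakpoints, making it well suited to these probes, and diagnostic samples rich in blasts provide ample template. An unusual junction or weakly expressed transcript may occasionally be missed, but matched sample requirements and interleaved runs leave little reason for an age bias. At an illustrative 90% sensitivity, the frequencies would still be 36% and 22.5%. Erasing the gap would require missing most SIL-TAL1 cases, which is unlikely with working controls. Rearrangements that produce no fusion transcript fall outside the stated frequencies.

The measured frequency should therefore be clearly higher in children, at about 40% (roughly 82 of 206) against about 25% in adults (roughly 79 of 316), with both perhaps slightly lower through occasional misses. That is a ratio near 1.6 and a difference of about 15 percentage points, with a rough 95% confidence interval of 7 to 23 points. SIL-TAL1 should account for most of the excess, and the design is sound as planned.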